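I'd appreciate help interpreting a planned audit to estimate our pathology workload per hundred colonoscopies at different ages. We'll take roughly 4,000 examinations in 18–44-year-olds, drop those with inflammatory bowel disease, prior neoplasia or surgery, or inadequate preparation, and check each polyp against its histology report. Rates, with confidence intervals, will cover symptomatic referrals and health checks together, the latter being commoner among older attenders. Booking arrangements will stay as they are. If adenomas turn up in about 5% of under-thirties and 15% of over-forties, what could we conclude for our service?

The detail that stands out is that your older attenders include more health checks, so age and indication are mixed together. That would matter if you wanted the effect of age itself on adenoma risk. You are estimating workload, however, and with booking unchanged, each age band should keep roughly the same mix. The pooled rates are therefore the right ones to use.

You could conclude that, per hundred eligible colonoscopies, about 5 in under-thirties and 15 in over-forties will yield at least one adenoma, a threefold difference. If each band held roughly 1,000 examinations, the 95% intervals would be about 4–6% and 13–17%, so the gap would be well beyond chance.

For planning, multiply each band's rate by its expected number of eligible examinations. Every hundred bookings shifted from the youngest to the oldest band would add about ten adenoma-positive cases. To convert this into laboratory work, use the histology reports to count specimen pots per examination, including those for non-adenomatous polyps.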